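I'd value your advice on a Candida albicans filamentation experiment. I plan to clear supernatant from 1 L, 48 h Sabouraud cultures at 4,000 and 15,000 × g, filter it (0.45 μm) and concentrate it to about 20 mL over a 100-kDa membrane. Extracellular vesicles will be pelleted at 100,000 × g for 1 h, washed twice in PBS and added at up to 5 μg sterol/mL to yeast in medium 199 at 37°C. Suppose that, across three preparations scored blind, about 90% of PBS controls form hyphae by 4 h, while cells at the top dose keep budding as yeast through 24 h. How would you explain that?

Dense Candida cultures release farnesol and other inhibitors of filamentation, so I'd first ask whether you have simply carried over spent medium. Free small molecules pass through a 100-kDa membrane without being concentrated, and pelleting plus two washes should dilute them by roughly ten thousandfold or more. Even tens of micromolar in the culture would end up far below an active level. Hydrophobic molecules could survive by partitioning into the vesicle membranes, but they would then be vesicle cargo.

Toxicity could also prevent hyphae from forming. However, your cells keep budding through 24 h, which argues against killing or general growth arrest, and the PBS controls show that induction works.

I would therefore read this as vesicle-associated activity that blocks the yeast-to-hypha switch while allowing growth. The likeliest agents are lipophilic cargo, such as farnesol-like terpenes or fatty acids, plausibly damping Ras1–cAMP–PKA signalling or maintaining Nrg1 repression, although this experiment identifies neither molecule nor pathway. To pursue that, test whether activity survives heating and is recovered in a lipid extract. A density gradient would confirm that it travels with the vesicles rather than with other pelleted particles.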